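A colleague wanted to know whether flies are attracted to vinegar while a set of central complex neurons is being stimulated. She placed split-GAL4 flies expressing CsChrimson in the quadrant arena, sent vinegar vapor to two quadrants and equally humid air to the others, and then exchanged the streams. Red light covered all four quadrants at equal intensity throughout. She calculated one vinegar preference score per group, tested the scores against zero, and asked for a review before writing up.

The analysis suits the question. With these genotypes, a test against zero deserves a second look whenever the choice is between red light and darkness. Empty split-GAL4 flies carrying the effector can prefer the lit side, even where empty GAL4 flies do not. In that design, a score of zero can hide avoidance, and the effect must be measured from the matched empty split-GAL4 control.

In her arena, however, the vinegar and air quadrants were equally bright. A fly gained no light by crossing a boundary, so attraction to red could not favor either option. Exchanging the streams also dealt with any preferred position. Flies indifferent to vinegar should therefore average zero.

She should keep her index, (flies in vinegar − flies in air) / total flies, and her one-sample test, with independent groups as replicates. A confidence interval wholly above zero would support the statement she wants to make, that these flies approach vinegar during stimulation. No additional cross is needed for that statement, and she can write it up as planned.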